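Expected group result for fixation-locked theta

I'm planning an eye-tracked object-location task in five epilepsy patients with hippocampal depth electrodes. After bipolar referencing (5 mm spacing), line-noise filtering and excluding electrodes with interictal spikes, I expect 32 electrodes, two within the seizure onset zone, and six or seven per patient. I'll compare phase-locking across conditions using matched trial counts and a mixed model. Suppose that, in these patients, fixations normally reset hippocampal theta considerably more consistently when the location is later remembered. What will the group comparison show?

Your two seizure-onset electrodes could carry abnormal rhythms even without visible spikes. But they are only two of 32, and to cancel a considerable effect in the other thirty they would need an opposite, memory-dependent effect roughly fifteen times as large, assuming similar weighting. More plausibly they will add noise or dilute the mean by around 6%, which you can check by refitting without them.

Bipolar referencing also removes any theta shared by neighbouring contacts and can invert its polarity. At 5 mm, however, hippocampal fields usually differ enough to leave a local signal, and inversion doesn't affect phase-locking calculated within each electrode. The same subtraction applies to both conditions, so it may weaken the contrast but is unlikely to erase it. Line-noise filtering acts far above theta and should leave its phase consistency intact.

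You should see stronger fixation-locked theta phase consistency for later-remembered than for forgotten locations, with matched trial counts keeping the sample-size bias equal. Calculate it per electrode and nest electrodes within patients in the model. Five patients will limit precision, but the group estimate should reflect the real effect and change little when the two onset-zone electrodes are dropped.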